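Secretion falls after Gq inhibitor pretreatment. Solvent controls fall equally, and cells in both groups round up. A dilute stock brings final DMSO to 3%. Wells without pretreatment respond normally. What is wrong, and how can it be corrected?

The DMSO is almost certainly the problem. At 3% it can disturb membranes and the cytoskeleton and adds roughly 400 mOsm, enough to explain both rounding and reduced secretion. Because solvent alone does the same thing, these runs cannot tell you whether Gq is involved.

1. Make a stronger stock so that final DMSO is 0.1% or less. For the same dose, it must be at least 30 times more concentrated. With YM-254890 or FR900359, a 1 mM stock diluted 1:1,000 gives 1 µM, which is normally ample with 30 minutes of pretreatment. Store small aliquots at −20 °C.
2. Dilute it into warm buffer before adding it to the cells, which avoids a local burst of solvent. Match DMSO across groups, counting any that comes with the stimuli.
3. On fresh cells, compare no pretreatment, buffer-only pretreatment, 0.1% DMSO and inhibitor in 0.1% DMSO, each with and without stimulation. Include 3% DMSO once to confirm the diagnosis. The low-solvent wells should look and secrete like untreated ones.
4. Check that the inhibitor blocks a known Gq agonist while largely sparing a stimulus that bypasses the receptor, such as KCl in excitable cells.

If buffer-only pretreatment also causes rounding, the extra handling or incubation is contributing. Exchange liquid gently, a few wells at a time, and use warm buffer containing calcium and magnesium, or pretreat in culture medium. An LDH measurement will show whether membranes are being damaged.

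If you must use the existing stock, try it at one tenth and one thirtieth of the present dose, giving 0.3% and 0.1% DMSO, with matched vehicles. These inhibitors often work well at around 100 nM, so you may have room to dilute. If neither dose blocks the known agonist, buy fresh solid and make the stronger stock.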